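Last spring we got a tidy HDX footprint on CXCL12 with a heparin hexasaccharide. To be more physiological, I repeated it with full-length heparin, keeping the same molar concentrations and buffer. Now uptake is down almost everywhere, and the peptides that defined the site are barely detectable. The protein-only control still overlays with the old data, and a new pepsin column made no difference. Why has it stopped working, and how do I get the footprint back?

The ratio that suited the hexasaccharide is probably too much full-length heparin, which is most likely assembling CXCL12 into oligomers or aggregates. A hexasaccharide accommodates roughly a monomer or dimer, whereas a 15 kDa chain can collect several dimers, slowing exchange well beyond the binding site. At equal molarity, you also added about eight times as much sugar.

That extra heparin probably explains the missing peptides too. It remains charged at pH 2.5 and holds on to basic sequences, which are the ones that defined your site. Your control and the column swap make an instrument fault unlikely.

Three quick checks should sort this out:

- Spin the complex at labeling concentrations for ten minutes at 16,000 g and measure the protein left in solution. A loss indicates aggregation, while light scattering will reveal soluble clusters.
- Add full-length heparin to free protein only at the quench. If the same peptides disappear, the workup is contributing.
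- Repeat the hexasaccharide experiment, adding a sample matched to the long heparin by mass. If both are clean, chain length is responsible.

To keep full-length chains, start at about five CXCL12 monomers per chain, alongside 2:1 and free protein. Include a point at 30 seconds or less, since local protection may show only early. Reduce heparin if protection stays global, and raise it gradually if nothing changes. Limiting heparin doesn't work for every protein, so confirm binding and check that your old footprint and its peptides return.

Lower the protein to about 1 µM during labeling, keep at least 150 mM NaCl, and check each mixture for large particles. Quench to about 2 M guanidine hydrochloride with TCEP, and try protamine or a brief, cold anion exchange cleanup. Treat the free protein identically, since back exchange will change.

The surest way to recover the footprint is still to return to the hexasaccharide, then step through chains of 8, 12 and about 18 sugars at equal mass concentration, checking occupancy and stopping when scattering rises or recovery falls. Heparin promotes CXCL12 dimerization, so new protection at the dimer interface need not mean sugar contact.

Should protection remain global, report the site from the short fragments and the assembly as a separate finding. For physiological relevance, heparan sulfate fragments are a better next step, as heparin is more heavily sulfated than most cell surface chains.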